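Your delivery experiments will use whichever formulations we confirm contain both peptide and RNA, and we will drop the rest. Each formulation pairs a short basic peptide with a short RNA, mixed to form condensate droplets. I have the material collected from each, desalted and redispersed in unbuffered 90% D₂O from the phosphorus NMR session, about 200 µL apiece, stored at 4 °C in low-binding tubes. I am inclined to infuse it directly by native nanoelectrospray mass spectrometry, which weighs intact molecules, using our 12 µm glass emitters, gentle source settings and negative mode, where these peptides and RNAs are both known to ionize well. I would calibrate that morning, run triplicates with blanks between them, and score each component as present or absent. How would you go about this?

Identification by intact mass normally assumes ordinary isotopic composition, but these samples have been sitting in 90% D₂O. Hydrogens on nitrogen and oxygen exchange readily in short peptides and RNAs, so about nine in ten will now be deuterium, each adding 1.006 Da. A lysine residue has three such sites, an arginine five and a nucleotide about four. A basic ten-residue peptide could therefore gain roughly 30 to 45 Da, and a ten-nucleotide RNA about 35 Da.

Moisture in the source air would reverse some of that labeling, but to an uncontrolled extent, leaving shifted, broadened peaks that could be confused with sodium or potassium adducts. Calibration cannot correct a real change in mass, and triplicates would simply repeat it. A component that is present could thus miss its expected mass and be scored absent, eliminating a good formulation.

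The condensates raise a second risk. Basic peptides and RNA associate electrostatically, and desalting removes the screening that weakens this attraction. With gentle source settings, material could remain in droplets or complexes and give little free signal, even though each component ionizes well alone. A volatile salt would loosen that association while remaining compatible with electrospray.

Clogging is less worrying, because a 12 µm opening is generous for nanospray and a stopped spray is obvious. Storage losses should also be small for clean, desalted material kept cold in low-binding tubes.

Would allowing for the heavier masses make direct infusion safe, then? Only if both partners still ionize well in D₂O, and nothing in the set-up settles that. It took direct measurement to show that peptide signals can almost vanish in negative mode while RNA stays strong. Wide emitters and unbuffered solutions favor the loss, and desalting does not prevent it. Sodium adducts probably spread the signal over many peaks, although the mechanism is unsettled and the evidence is limited to a few molecules. A known mixture sprayed from H₂O and from 90% D₂O would show whether these peptides disappear.

Dry a well-mixed aliquot of each sample and redissolve it in ammonium acetate made with ordinary nuclease-free water, allowing time for back-exchange. That removes the D₂O, restores the masses and loosens the condensates. Verify that a known mixture prepared this way shows both partners, and look for any missing peptide in positive mode before rejecting its formulation. Calls made on that basis should be reasonably dependable.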